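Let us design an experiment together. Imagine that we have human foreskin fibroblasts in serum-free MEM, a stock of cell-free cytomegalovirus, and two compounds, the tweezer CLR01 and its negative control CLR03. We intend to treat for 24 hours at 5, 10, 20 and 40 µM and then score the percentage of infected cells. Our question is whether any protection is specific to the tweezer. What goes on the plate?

Your training says to pair everything, dose for dose. But a negative control has a tolerated range of its own, and here it is the narrower one. These fibroblasts cope with 50 µM CLR01. Give them more than roughly 17 µM CLR03, and their metabolic viability drops by the next day.

Think about what that does to the comparison. If the control pulls your signal down, CLR01 looks weaker beside it. And if the percentage infected stays normal, as it can, you will call the control inert when it is not.

So we pair the compounds only at 15 µM or below, which in our series means 5 and 10. Is that enough? Yes, because about 2 µM CLR01 can already cut infection in half. We also include vehicle, run MTT under identical conditions and count nuclei, checking that CLR03 tracks vehicle on both of those and on infection.

Could the 10 µM control stand in for the higher doses? No, it does not match them. We compare 20 and 40 µM CLR01 with vehicle alone, and we say so in the legend.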